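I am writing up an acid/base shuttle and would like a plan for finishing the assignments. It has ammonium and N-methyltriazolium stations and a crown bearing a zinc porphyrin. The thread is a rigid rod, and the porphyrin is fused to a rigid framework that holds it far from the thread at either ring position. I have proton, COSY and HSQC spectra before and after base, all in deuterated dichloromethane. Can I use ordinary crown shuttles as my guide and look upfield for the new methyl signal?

Yes, use the ordinary shuttles and look upfield.

The exception arises when a porphyrin is tethered flexibly enough to reach the vacant triazolium. The protonated dication then probably folds and shields the methyl. Deprotonation loosens that fold, so the signal moves downfield by roughly 0.6 ppm. Your rod and framework keep the porphyrin away in both states. With no contact to break, shielding by the arriving crown should set the direction as usual.

First, reference both sets of spectra to the residual solvent signal. Define each change as the deprotonated shift minus the protonated shift, so that negative values mean upfield.

Second, find the three-proton singlet upfield of the original methyl position. Use its HSQC cross-peak to distinguish it from nearby crown methylenes, and make sure it does not belong to your base.

Third, locate the triazolium C–H, which should have moved downfield by around 1.5 ppm. If your rod has a CH₂ next to the triazolium, expect about +0.7 ppm there. These changes report the arrival of the crown.

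Fourth, assign the CH₂ groups flanking the former ammonium, using HSQC and any available COSY correlations. They should have moved by about −1.2 ppm. Treat all these sizes as guides, since your thread differs from the usual alkyl ones.

Finally, add acid to the deprotonated sample and confirm that the original signals return.

If these observations agree, report normal shuttling to the triazolium and include the upfield methyl as supporting evidence. You do not need to search for folded conformers or synthesize another control to make this assignment.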